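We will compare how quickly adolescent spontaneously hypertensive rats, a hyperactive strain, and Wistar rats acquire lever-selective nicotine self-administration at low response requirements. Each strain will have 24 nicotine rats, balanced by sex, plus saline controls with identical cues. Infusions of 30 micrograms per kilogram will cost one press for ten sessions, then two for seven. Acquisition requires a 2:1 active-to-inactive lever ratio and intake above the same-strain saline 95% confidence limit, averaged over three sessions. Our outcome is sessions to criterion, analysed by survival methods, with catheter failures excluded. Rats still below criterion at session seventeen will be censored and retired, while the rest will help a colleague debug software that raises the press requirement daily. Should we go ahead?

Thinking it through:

Hyperactive rats will press the inactive lever as well as the active one, and general activity alone can earn infusions when each costs only one or two presses. Indiscriminate pressing, however, pushes the ratio towards one, so it works against meeting the 2:1 requirement. It could also delay criterion in a rat that finds nicotine reinforcing, because more directed presses are needed to outweigh the background. That would distort a claim about reward strength, but the stated question is how soon responding becomes lever-selective, and such a delay belongs in that answer.

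Saline with cues is not wholly unrewarding either, since rats will work for a light or tone, and the strains may differ in this. Each strain is compared with its own controls receiving identical cues, so that difference is built into the intake threshold. An occasional chance crossing remains possible, but requiring both intake and selectivity over three sessions limits the influence of one unusual day.

Some rats below criterion at session seventeen might have acquired later. Censoring records exactly that uncertainty, and the cutoff and the change to two presses fall at the same times in both strains. Catheter exclusions will cost some precision, but a rat without reliable delivery cannot be scored meaningfully, and nothing described suggests that failures would track learning speed. With 24 rats per strain, large differences should be detectable, while small ones will have wide intervals.

Only the successful rats move on to the rising press requirement, so they form a selected group. This would bias a strain comparison of motivation drawn from those later sessions. Their purpose is software debugging, though, and every acquisition time will already have been fixed, so nothing that happens there can alter the survival analysis.

None of these concerns is likely to undermine the comparison as it has been defined, and confidence in the design for that purpose is fairly high. The study should go ahead as planned.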